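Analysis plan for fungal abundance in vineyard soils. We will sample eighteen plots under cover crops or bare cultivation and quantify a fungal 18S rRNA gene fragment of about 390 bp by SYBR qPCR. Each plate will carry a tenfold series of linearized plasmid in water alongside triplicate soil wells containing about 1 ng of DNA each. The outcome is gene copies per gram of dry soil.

We will add primer-site-free carrier DNA at 0.05 ng/µL final to one master mix serving standards, soils and blanks. Otherwise, standards with so little DNA may copy this long fragment inefficiently and exaggerate soil abundance, however good the calibration looks. Because the benefit depends on the mix, we will compare individual amplification curves with and without carrier. LinRegPCR will set baselines and fit log10 fluorescence across four to six exponential cycles, giving percent efficiency as 100 × (10^slope − 1). We will report abundances only when standard and soil efficiencies match and lie within 70–110%.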